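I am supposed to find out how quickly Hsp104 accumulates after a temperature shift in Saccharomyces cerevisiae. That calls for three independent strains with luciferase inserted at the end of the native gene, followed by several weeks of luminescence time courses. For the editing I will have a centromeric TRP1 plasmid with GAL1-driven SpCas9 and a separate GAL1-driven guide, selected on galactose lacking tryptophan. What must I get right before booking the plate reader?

I must start my strains from the small colonies. On this plasmid the two GAL1 promoters recombine, cutting out Cas9 and leaving TRP1, and the large colonies that result carry an edit only about one time in twenty. Three big colonies would most likely give me three strains without luciferase, and I could waste days blaming the substrate or the temperature shift for flat traces. With a good guide, as many as nine in ten small colonies should be right.

My hunch is that the big ones get ahead by dodging the arrest that follows a DNA break, though I wouldn't be surprised if they just save on making Cas9.

I will patch about a dozen small colonies on selective galactose, amplify across the insertion site and sequence the positives. Then I will let them lose the plasmid, after which clones with a harmless tag grow normally. Their slow start is no reason to reject them. I will book the reader once I have three sequenced, plasmid-free strains.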